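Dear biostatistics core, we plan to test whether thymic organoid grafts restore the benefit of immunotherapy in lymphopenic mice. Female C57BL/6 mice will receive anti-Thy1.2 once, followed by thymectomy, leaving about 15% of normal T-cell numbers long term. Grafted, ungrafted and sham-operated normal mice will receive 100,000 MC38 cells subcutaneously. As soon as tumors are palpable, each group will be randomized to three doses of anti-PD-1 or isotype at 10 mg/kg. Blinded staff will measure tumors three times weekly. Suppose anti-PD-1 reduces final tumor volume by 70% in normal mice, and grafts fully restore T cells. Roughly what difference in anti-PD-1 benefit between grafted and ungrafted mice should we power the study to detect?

The tempting calculation gives grafted mice the full 70% benefit, scales ungrafted mice to about 10% from their T-cell counts, and powers for a 60-point gap. The first step is reasonable if the restored cells function normally. The second assumes that drug response is proportional to cell number, which is doubtful.

The ungrafted animals differ in more than abundance. Their T cells survived one depletion and then lived with reduced competition for homeostatic cytokines. Such cells proliferate and acquire memory-like properties that can favour tumour responses. Thymectomy prevents replacement of lost clones but does not stop surviving ones from expanding. MC38 is immunogenic, and treatment begins at minimal burden, so 15% of normal numbers could support much of the usual effect, although laboratories report mixed results on how far the response depends on starting tumour size. A narrower repertoire and relative sparing of regulatory cells pull the other way, but do not make these mice T-cell deficient in the absolute sense.

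Residual depleting antibody should matter little after the time needed for graft reconstitution. Faster tumour growth in lymphopenic mice is largely handled by comparing each group with its own isotype arm on a proportional scale, while randomization and blinding address allocation and measurement. None of these safeguards ensures that there is a deficit for the graft to rescue.

If ungrafted mice retain a 55–65% reduction, the gap is only 5–15 points. Comparing 70% with 60% gives an interaction of about 0.29 in log volume. Assuming a log-scale standard deviation of 0.6, 80% power at the two-sided 5% level requires roughly 140 mice per arm.

Plan on a difference of about 10 percentage points, 70% versus 60%, tested as the graft-by-treatment interaction on log volume. That implies roughly 140 mice per arm, so I would not run this at conventional group sizes. I am moderately confident the gap will be small; its exact size is a judgement, and it could be zero.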